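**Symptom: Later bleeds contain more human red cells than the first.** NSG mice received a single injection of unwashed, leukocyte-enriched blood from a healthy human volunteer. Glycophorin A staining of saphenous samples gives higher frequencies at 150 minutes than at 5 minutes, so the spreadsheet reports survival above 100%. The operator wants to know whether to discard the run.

Keep the run, and treat the 5-minute value as a probable trough. Human cells are already partly sequestered by then, and their apparent return tends to lift this product's curve for 2–4 hours. Calling that bleed complete recovery overstates survival.

Evidence for this explanation is limited, so check it next time. Add about 20 µl of washed fluorescent mouse red cells as a tracer, and sample closely from 1 minute. Compute recovery as each sample's human-to-tracer ratio over the injected ratio. A rise against a stable tracer points to returning cells.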